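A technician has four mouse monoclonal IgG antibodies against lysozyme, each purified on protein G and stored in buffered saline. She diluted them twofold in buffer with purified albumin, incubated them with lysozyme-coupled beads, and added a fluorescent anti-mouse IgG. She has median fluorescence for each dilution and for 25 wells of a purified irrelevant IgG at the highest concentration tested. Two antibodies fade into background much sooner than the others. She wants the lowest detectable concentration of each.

Start from what produces the light. Antibody binds the bead, and the secondary binds that antibody, so approximately:

signal = background + gain × bound antibody × accessible fraction.

In fresh or promptly frozen serum, active complement probably coats bound antibody and shrinks the accessible fraction. Signals can fall two- to tenfold, hiding weak positives. The remedy is 56°C for 30 minutes, followed by testing at low dilution against identically heated negatives. Results are mixed between laboratories, so anyone testing serum should check heated against unheated aliquots.

These wells, however, hold purified proteins in buffer. Nothing supplies complement, so it cannot reduce the accessible fraction, and heating has nothing to restore. The equation reduces to background plus a term that grows with bound antibody.

A detectable signal is therefore one that exceeds the scatter of the background. Calculate the mean plus three standard deviations of the 25 control wells. Confirm that each curve declines with dilution, and report the lowest concentration that remains above this cutoff. The two antibodies that fade sooner really are less detectable in this assay.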